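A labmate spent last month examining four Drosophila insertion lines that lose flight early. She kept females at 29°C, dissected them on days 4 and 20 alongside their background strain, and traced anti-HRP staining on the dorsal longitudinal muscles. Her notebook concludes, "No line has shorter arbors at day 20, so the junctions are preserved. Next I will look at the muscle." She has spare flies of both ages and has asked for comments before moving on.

The tracing may be accurate, but it cannot show that the junctions are preserved. Anti-HRP binds neuronal membrane with or without intact synapses. In aging mutants that fly badly, arbors commonly hold their length or extend while boutons lose their synaptic proteins. A search for shortening could therefore clear all four lines even if all four are affected.

She should repeat the experiment with the proportion of marker-positive boutons as the main outcome.

1. Stain both ages for HRP, presynaptic Synapsin and postsynaptic dPak, leaving the primary antibodies on for 48 hours at 4°C.
2. Sample an identical volume in every fly, because a deeper stack contains more neurite. She can take thirty 1 µm slices from the anterior surface of fiber D at 63× with 2.5× zoom.
3. Trace branches and mark boutons with only HRP displayed. Selecting them by Synapsin would discard the very boutons she needs to find.
4. Fix each marker's threshold on day 4 controls, then calculate 100 × positive boutons / all boutons. Her conclusion should rest on these two percentages.
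5. Give density as 1,000 × boutons / length in µm, with raw counts beside it, since extra length dilutes an unchanged number of boutons.
6. Test the genotype-by-age interaction for each line against its background, allowing length to move either way. Control flies can also gain length and lose density.
7. Compare the results with flight on days 4 and 20.

If a line loses markers faster than its background, she has evidence of a maintenance defect whatever its arbors do. That would not prove functional failure, because markers can decline without a clear flight deficit. The evidence for this pattern rests on few animals and single alleles, and some genotypes do shorten, so her spare flies would be well spent on a pilot to gauge direction and effect size.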